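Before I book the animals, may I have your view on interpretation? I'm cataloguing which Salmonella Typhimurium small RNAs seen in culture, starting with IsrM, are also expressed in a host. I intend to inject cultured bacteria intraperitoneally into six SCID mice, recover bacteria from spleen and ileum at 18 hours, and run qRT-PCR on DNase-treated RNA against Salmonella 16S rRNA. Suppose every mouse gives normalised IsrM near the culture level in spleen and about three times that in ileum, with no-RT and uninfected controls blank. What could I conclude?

The obvious reading is that Salmonella expresses IsrM inside the mouse, in both organs. The blank no-RT reactions argue against leftover DNA, and the blank uninfected tissues argue against your primers picking up mouse RNA or gut flora, which matters especially in the ileum.

What could undo that? Your inoculum already contains IsrM, so I wonder whether you could just be detecting RNA that went in with it. For that to explain the result, the transcript would have to survive 18 hours almost intact, in bacteria that had hardly divided. Bacterial small RNAs generally have half-lives of minutes to tens of minutes. Even allowing a generous two hours, nine half-lives would leave about 0.2% of the starting amount, and any growth would dilute it further. Since 16S rRNA is much more stable, leftover IsrM would give a ratio far below the culture value. You would be seeing an equal or higher ratio in every mouse, so carryover cannot reasonably account for it.

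The obvious reading therefore holds. You could conclude that IsrM is transcribed during infection of SCID mice and is present in spleen and ileum 18 hours after intraperitoneal injection. Report its abundance relative to 16S as about the culture level in spleen and about threefold higher in ileum. Six consistent animals are enough for that catalogue entry, so I would book them and keep spare RNA for your other candidates.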